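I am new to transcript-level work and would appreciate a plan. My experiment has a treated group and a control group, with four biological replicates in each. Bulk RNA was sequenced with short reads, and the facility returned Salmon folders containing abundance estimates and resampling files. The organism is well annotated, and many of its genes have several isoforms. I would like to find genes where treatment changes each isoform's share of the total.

Your counts come from fragments that often fit more than one isoform. Salmon allocates those fragments probabilistically, which adds variance beyond ordinary counting noise. The resamples measure this inflation as one overdispersion per transcript, and dividing by it restores roughly negative binomial behavior.

Whether to divide depends on the test. Do so for edgeR, limma and DEXSeq, trusting DEXSeq only at gene level. Keep raw estimates for satuRn, whose top hits become less reliable after division. DRIMSeq makes too many false calls with either input.

At four replicates, expect few discoveries from satuRn. The current diffSplice offers much greater power with good error control. Install at least edgeR 4.6 and limma 3.64, import using catchSalmon, and take `catch$counts / catch$annotation$Overdispersion`. Make a DGEList with gene identifiers, then use filterByExpr, normLibSizes and glmQLFit in that order. Supply the identifiers and treatment coefficient to diffSplice, and list results with topSplice.

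Not every lab sees the same advantage. Plot biological coefficient of variation against abundance before and after dividing, and look for ambiguous transcripts settling onto the curve.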